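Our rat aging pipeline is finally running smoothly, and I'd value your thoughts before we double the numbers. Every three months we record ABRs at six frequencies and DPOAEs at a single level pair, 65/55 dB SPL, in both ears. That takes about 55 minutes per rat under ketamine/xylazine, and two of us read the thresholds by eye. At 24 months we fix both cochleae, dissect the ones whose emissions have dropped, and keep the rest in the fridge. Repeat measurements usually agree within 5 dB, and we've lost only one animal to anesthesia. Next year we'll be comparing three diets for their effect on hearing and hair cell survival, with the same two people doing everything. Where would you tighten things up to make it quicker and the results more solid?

The most important change is to stop choosing cochleae by their emissions. That biases the hair cell counts and misses inner hair cell and synapse loss, so it could distort the diet comparison. It may miss outer hair cell loss too, which normal emissions can hide in aging mice, though that's less certain in rats. Dissect one cochlea from every rat, with the side chosen in advance, or a random sample from each diet if that's too many. Keep the other as a backup.

To make room for that and strengthen the recordings, I'd do the following:

- Record ABRs from that ear only, since aging is usually fairly symmetrical and the ears aren't independent samples. Keep quick DPOAEs in both.
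- Test at baseline, 12, 18, 21 and 24 months, because early visits usually show little change. Use 10 dB steps well above threshold and 5 dB near it.
- Add a DPOAE level series at three or four frequencies, with L2 from about 20 to 70 dB SPL. The 65/55 pair alone can miss early loss.
- Let software call thresholds once you've validated it against your existing readings. One blinded person can review them, with the second scoring 10 to 20%.
- Extract wave I amplitudes from the traces you already collect, for a neural measure with no extra recording.
- Fix for a standard time, store in PBS with azide, and stain in mixed batches within weeks, since prolonged fixation weakens labeling.

Randomize diets by cage, balancing sex, litter and baseline hearing, and mix diets within each test day. Choose one primary outcome and account for cage in the analysis. Allow for substantial losses by 24 months, using your own survival figures, and collect cochleae from rats euthanized early, since diet may affect who survives. Track weight too, as it affects anesthesia.

Your repeatability and safety record are good, so I'd keep the anesthetic. Before scaling up, time the shorter protocol on a few rats and dissect some stored cochleae with normal emissions to see what you've been missing. Count from apex to base, against young rats of the same strain, since a healthy base doesn't rule out apical loss.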